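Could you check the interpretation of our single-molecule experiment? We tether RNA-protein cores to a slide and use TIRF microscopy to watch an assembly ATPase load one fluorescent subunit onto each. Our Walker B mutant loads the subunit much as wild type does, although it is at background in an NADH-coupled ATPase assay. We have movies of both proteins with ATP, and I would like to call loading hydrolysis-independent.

Each spot needs just one loading event, whereas your coupled assay sees only released ADP. A mutant that splits one ATP and retains the products could give both observations. For now, claim only that repeated turnover appears unnecessary.

Film both proteins with buffer, 1 mM ATP and 1 mM AMP-PNP, and compare the fractions of cores loaded. Stimulation by the analogue suggests binding suffices, while failure is inconclusive. Also incubate mutant complexes with alpha-labelled ATP under single-turnover conditions, then denature them and measure ADP, including any that was trapped.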